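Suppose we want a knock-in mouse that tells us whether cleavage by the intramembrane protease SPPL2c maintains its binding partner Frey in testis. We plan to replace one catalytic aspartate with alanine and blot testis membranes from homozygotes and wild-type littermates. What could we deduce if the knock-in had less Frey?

Work back from what the allele changes. Either aspartate substitution stops cleavage and also weakens Frey binding, so reduced Frey cannot single out proteolysis. Under overexpression, these mutants fail to raise Frey, whereas an inactive PAL-motif mutant still raises it. Testis may behave similarly, so we need an inactive allele with both aspartates intact. Check its inactivity on a known substrate and match SPPL2c levels. If it maintains Frey, cleavage is dispensable. If both alleles lower Frey, favor proteolysis only if binding persists. We will build a PAL line alongside the aspartate line.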